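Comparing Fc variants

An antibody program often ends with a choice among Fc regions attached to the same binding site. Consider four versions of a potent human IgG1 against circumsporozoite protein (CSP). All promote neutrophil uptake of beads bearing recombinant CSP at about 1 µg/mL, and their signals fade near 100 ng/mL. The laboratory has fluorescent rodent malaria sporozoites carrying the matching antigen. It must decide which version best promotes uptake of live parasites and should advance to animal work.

Compare the variants over a series centered on low ng/mL concentrations, with the highest dose near the point where the bead signal disappears. Potent antibodies can drive robust sporozoite uptake at around a hundredth of a clearly active bead dose, or less. Dense, repetitive native CSP may engage antibody and Fc receptors more efficiently, although this explanation is unproven. Reusing the bead range risks making all four variants look equal. It also introduces direct killing, which can begin at several hundred ng/mL.

Prepare each variant at 125, 25, 5, 1, 0.2 and 0.04 ng/mL. Include wells without antibody and an Fc-silent control, such as N297G, which should give background uptake. Incubate about 10,000 sporozoites per well with antibody for 25 minutes at 37°C. Add 10,000 neutrophils, centrifuge them together, and incubate for another 25 minutes before measuring uptake.

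Hold volume and parasite number constant, since binding can deplete such dilute antibody. The supply is approximately:

IgG molecules per parasite = 4 × 10⁶ × concentration (ng/mL) × volume (µL) ÷ parasite count.

Thus, 50 µL at 1 ng/mL offers each of 10,000 parasites about 20,000 molecules. Use one parasite source throughout, because midgut sporozoites tend to be engulfed more readily than those from salivary glands. Where material permits, confirm coating with anti-human IgG and measure viability at the highest dose without neutrophils.

This series is an extrapolation from limited evidence, so let the first run locate the curve. Move downward if every dose gives similarly high uptake. Move upward, watching viability, if uptake is still climbing at the top. Then repeat with closer spacing around the midpoint and choose the variant from those curves. Beads remain useful for identifying a clear leader, but small differences may not carry over.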